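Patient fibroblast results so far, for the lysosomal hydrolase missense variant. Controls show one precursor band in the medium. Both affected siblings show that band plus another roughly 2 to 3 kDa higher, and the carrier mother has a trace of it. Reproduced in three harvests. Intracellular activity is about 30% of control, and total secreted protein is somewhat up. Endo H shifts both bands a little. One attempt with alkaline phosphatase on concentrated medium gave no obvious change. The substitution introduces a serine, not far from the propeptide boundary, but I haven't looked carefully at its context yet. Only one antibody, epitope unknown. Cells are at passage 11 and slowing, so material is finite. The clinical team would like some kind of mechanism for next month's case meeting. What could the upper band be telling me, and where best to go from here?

The upper band most likely carries an extra N-glycan, which typically adds 2 to 3 kDa. Check the sequence today: an asparagine two residues before the new serine, with anything but proline between, makes a new glycosylation site. Partial use would explain the doublet.

Then digest denatured medium from a sibling and a control with PNGase F, beside mock digests. Collapse to one band matching the digested control would strongly support this. Endo H spares complex glycans, so your result fits.

Save some of the digest. If the gap survives, run it with and without phosphatase treatment, since a negative result on the folded, glycosylated protein can miss phosphorylation. Merging would suggest a phosphate, possibly on the new serine. Also consider an O-glycan on the serine, tested with sialidase plus O-glycosidase, then altered cleavage near the propeptide, which needs terminal mapping by mass spec.

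Freeze cells now, and save lysate and medium from each harvest. For confirmation of an extra N-glycan, express tagged wild type, variant, and variant with that asparagine changed to glutamine in HEK293 cells. This spares the fibroblasts and bypasses your antibody.

If PNGase F alone collapses the pair, you can tell the meeting that the variant appears to add a glycan. Impaired folding, maturation or lysosomal targeting remains a proposed link to the low activity, and blotting lysates for precursor and mature enzyme is the first test.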